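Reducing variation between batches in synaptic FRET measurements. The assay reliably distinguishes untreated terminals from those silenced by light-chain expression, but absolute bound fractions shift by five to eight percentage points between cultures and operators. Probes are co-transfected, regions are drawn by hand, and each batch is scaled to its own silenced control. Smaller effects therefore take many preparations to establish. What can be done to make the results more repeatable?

Start by fixing the acceptor-to-donor ratio. Bound fraction depends on how much labelled partner is available, so co-transfection is probably your largest source of variation, and scaling to a silenced control cannot reliably correct it.

1. Express both probes from one 2A construct, ideally by lentivirus at a fixed low dose, and confirm cleavage by blot because uncleaved product gives FRET. Meanwhile, record acceptor intensity and include it as a covariate.

2. Automate region selection using a synaptic marker or fixed intensity rules, blind to condition and FRET value.

3. Stop dividing by the silenced control, whose noise spreads into every result. Nor is it a zero: if the light chain cuts the unlabelled SNARE, the labelled pair can stay associated in boutons, giving a signal that itself varies with acceptor level. Run all conditions in each culture and analyse unscaled values with culture as a blocking factor, keeping the silenced group as a quality check.

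4. Standardise plating density, age, days of expression, temperature and time out of the incubator. Measure a stable dye and donor-only cells each session, and keep fitting settings constant.

5. Interleave conditions, with one operator handling each complete set and two or three coverslips per condition.

Before changing constructs, have two operators analyse the same files, then image the same coverslip. Disagreement at the first step implicates analysis, and at the second, acquisition. What remains is mostly culture and expression. If the offset moves all conditions together, paired analysis of your existing data may already resolve smaller effects.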